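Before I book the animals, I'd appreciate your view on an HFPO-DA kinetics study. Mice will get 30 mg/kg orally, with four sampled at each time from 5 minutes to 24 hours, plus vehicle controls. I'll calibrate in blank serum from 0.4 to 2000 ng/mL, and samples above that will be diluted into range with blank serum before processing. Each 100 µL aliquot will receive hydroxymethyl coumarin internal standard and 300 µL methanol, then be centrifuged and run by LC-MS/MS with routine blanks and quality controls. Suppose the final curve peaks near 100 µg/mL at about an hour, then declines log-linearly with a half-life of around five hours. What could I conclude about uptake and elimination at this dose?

On its face, that curve shows rapid oral absorption followed by first-order elimination, with a rate constant of about 0.14 per hour and roughly 4% of the peak remaining at 24 hours.

What gives me pause is that the peak is 50 times your top standard, and even the last samples, at around 4 µg/mL, need diluting. If the signal didn't scale with dilution, the curve could be distorted. That would take something like detector saturation or a change in matrix suppression. But you dilute into the calibrated range with blank serum before extraction, so samples and standards have essentially the same matrix and concentration range. HFPO-DA is also soluble at these levels. A few percent of pipetting error would barely affect a slope spanning a roughly 25-fold decline.

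So the straightforward reading holds. At 30 mg/kg, HFPO-DA is absorbed quickly, peaks near 100 µg/mL at about an hour, and leaves serum with a half-life of around five hours, with no evident saturation of elimination.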